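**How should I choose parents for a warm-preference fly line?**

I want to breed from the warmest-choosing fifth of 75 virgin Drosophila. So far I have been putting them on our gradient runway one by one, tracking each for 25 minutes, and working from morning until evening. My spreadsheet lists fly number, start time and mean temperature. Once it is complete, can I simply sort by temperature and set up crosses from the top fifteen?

**Best answer:** That ranking would favor flies tested late, because preference climbs through the light period. Remeasure with three-minute trials, taking a single temperature where each fly sits. An individual settles that quickly, and longer tracking gives much the same value. With a minute or two for swapping, you can test 25 in the same two-hour slot on each of three afternoons. Retest your candidates the following day before crossing them. The evidence for three minutes is modest, so first check spare flies at 3, 10 and 20 minutes for meaningful drift.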